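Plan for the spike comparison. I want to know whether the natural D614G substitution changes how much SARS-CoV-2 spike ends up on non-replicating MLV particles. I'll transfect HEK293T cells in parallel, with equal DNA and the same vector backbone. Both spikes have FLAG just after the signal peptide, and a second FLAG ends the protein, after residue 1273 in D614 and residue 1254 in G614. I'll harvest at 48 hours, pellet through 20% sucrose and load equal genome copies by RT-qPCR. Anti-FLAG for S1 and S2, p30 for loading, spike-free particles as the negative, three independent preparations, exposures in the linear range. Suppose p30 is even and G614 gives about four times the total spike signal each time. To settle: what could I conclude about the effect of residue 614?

Let's draw the two proteins end to end. D614 runs to residue 1273, the full length of spike. G614 stops at 1254, so it lacks the last 19 residues of the cytoplasmic tail. We have changed two things at once, and we need to ask whether the second could produce a fourfold difference by itself.

That stretch of tail carries the KxHxx retrieval motif, which helps keep spike in the early secretory pathway, where coronaviruses assemble. MLV buds mainly at the plasma membrane, and a shorter tail can both change spike's delivery there and fit more easily against the Gag lattice. This deletion commonly raises incorporation into retroviral particles severalfold, so it acts in the observed direction and could be large enough to explain everything. Even p30, matched genomes and three concordant preparations cannot separate it from residue 614.

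Could the FLAG tags be responsible? Both proteins carry them, so their general effects should largely cancel. The C-terminal tag may weaken retrieval in the full-length protein, because that motif works best at the very end. But we can't assume this makes the tails equivalent, since the other trafficking contacts and the extra bulk remain in only one construct. The tags are a minor concern beside the deletion.

So we could conclude that the truncated G614 construct gives about four times as much pelleted spike as the full-length D614 construct, but we could not assign any of that to residue 614. The substitution might contribute some of it or none, and the tail is a likely major cause. Before transfecting, we should make both constructs end at the same residue, preferably 1273, with identical tags, and confirm by sequencing that they differ only at codon 614. We can then read S2 relative to p30 for incorporation, and S1 relative to S2 for retention.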